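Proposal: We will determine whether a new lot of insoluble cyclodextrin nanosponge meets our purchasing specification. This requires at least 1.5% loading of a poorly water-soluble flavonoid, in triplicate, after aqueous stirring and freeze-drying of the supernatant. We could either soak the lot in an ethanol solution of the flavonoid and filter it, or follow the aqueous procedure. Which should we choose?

Review: An insoluble carrier offered a barely dissolved guest often takes up little, probably because only dissolved molecules get inside. For nanosponges that tolerate it, a concentrated ethanol soak followed by filtration can give about tenfold higher loading. That would matter if you wanted to know how much this lot could carry.

However, your pass mark is defined by the aqueous procedure. Water may well leave capacity unused, but no amount of unused capacity changes whether the lot reaches 1.5% in that test. An ethanol figure could not be judged against the threshold. Take the second route, run the three replicates as specified, and accept or reject the lot on that result.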